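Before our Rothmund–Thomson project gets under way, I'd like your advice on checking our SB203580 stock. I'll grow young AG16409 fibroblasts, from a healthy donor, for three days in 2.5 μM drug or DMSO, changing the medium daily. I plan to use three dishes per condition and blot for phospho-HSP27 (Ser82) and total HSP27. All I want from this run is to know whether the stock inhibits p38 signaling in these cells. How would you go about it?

Your phospho-HSP27 plan is suitable. That marker misleads in young, cycling, unstimulated fibroblasts from RECQL4-mutant Rothmund–Thomson patients, where it stays up at 2.5 μM even though the activated MK2 band vanishes. You are using AG16409, a normal strain in which phospho-HSP27 falls together with activated MK2, so you have no reason to change readouts.

1. Seed all six dishes at the same density, low enough that the cells will still be dividing on the third day.
2. Give three dishes 2.5 μM SB203580 and the other three an equal volume of DMSO. Replace both media daily, as you intended.
3. Harvest the dishes together and handle them alike. Rinse with cold PBS and lyse promptly on ice with protease and phosphatase inhibitors.
4. Measure protein and load equal amounts, keeping treated and control samples on one gel.
5. Probe for phospho-HSP27 (Ser82) and total HSP27. Normal fibroblasts start from a fairly weak phospho signal, so choose an exposure that puts the DMSO bands clearly above background without saturating them. If you can't see those bands, improve detection before judging the stock.
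6. Subtract background and divide the phospho signal by the total signal for each dish. Compare the treated ratios with the DMSO ratios.

A clear, consistent decrease shows that the stock is acting on the pathway in this strain, which is the question you asked. The signal need not reach zero. If a readily detectable baseline fails to decrease, check the dilution, storage and dosing, and repeat with a fresh aliquot. Keep the concentration where it is, because higher doses risk affecting other kinases, such as JNK.

Go ahead with the two HSP27 antibodies, and accept the stock if the ratio clearly drops in the treated dishes.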